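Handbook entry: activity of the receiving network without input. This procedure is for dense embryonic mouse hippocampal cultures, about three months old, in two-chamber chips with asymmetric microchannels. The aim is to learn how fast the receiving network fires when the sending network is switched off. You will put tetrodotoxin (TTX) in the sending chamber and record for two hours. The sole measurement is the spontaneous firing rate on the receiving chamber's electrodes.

TTX is suitable for this job. It causes trouble when the connecting axons are electrically stimulated, because most downstream responses then disappear even though the spontaneous rate looks normal. Those experiments call for CPP plus CNQX by default. Here you deliver no pulses, and the rate you are measuring holds steady for about three hours under upstream TTX.

1. Record spontaneous activity in both chambers before touching the chip. Cultures differ, so each needs its own reference.
2. Choose the electrodes and spike detection settings now, and keep them throughout. Changing them later could create an apparent change in rate.
3. Perform a sham medium exchange in the sending chamber, wait 20 minutes and record again. This shows what pipetting alone does to the culture.
4. Add TTX to the sending chamber at a final concentration of 1 µM, and note the time. This stops its action potentials and so removes its input.
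5. Keep the fluid in the receiving chamber about 2 mm higher. The resulting pressure, roughly 17 Pa, opposes the spread of drug toward the cells you are measuring.
6. Discard the first 20 minutes after the addition, because handling disturbs firing.
7. Confirm that the sending chamber is silent. Continued spiking there would mean that the input has not been fully removed.
8. Record for two hours. Together with the settling period, this keeps you inside the roughly three hours for which the rate is known to be stable.
9. Divide each receiving electrode's spike count by the recording time, and compare the rates with those at baseline and after the sham. The sham comparison helps you avoid crediting a handling effect to the loss of input.

Report the result as the receiving network's spontaneous firing rate with upstream input removed by TTX.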